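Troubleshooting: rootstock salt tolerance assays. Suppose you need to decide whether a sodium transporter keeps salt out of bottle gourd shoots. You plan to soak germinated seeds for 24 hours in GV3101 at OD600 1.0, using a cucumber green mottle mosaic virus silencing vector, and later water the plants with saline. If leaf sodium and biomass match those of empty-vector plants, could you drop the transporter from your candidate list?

Lower the soak density to OD600 0.4 before running the assay. At 1.0, which suits cotyledon injection, only about a quarter of soaked seedlings show silencing by the phytoene desaturase (PDS) bleaching test. At 0.4, about nine tenths do. A mostly unsilenced group can resemble the controls even when the transporter matters.

To prepare the plants, suspend each strain in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Use about 40 ml per 9 cm dish, with the 1–4 cm radicles partly above the liquid. Soak in darkness for 24 hours at 20–23°C, blot and sow. Include PDS and empty-vector dishes at the same density.

Before adding salt, count bleached PDS plants per seed treated at three weeks, and measure transporter transcript in sampled roots. If bleaching is scarce even at 0.4, check the inoculum.

Treat unchanged sodium levels from a soak at 1.0 as inconclusive. Keep the transporter on the list until you have tested plants soaked at 0.4 with confirmed knockdown.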